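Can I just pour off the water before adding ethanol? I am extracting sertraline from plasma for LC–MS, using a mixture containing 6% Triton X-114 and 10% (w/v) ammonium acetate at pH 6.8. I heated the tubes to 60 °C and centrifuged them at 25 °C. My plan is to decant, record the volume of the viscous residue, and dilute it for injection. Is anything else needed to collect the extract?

Decanting is fine here. It falls short at higher salt levels, around 20–30% ammonium acetate, where the surfactant can settle between two aqueous layers. Pouring then leaves the lower one behind, and that liquid has to be drawn out with a microsyringe before you measure or dilute anything.

Your mixture contains 10%, so under these conditions you should have just two layers, with the surfactant at the bottom. Confirm that at a glance as you pick up the tube, pour off the water, measure the residue, and add your ethanol as planned.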